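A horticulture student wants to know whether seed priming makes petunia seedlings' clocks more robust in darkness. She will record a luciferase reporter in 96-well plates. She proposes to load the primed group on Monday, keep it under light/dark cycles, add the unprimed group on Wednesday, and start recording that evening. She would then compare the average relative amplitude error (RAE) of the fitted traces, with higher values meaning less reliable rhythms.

1. What besides priming separates the groups?

One gets two extra cycles in the wells. In Arabidopsis on sucrose with DMSO, such cycles progressively weaken and delay rhythms in darkness. For petunia, treat them as a variable to control.

2. What does her average miss?

It omits failed fits, favouring strong rhythms. She should score failures as RAE 1 and report that mean, the fitted-only mean and the failure percentage.

3. Which schedule should she use?

She should load equally old seedlings from both groups on Wednesday afternoon and record from that dusk.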